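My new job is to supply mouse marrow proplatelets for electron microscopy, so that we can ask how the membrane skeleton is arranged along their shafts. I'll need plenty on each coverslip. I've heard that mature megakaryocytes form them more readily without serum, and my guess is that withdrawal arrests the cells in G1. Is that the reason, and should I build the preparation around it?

G1 arrest is the likely reason, but I can't call it settled. Taking serum away might instead remove an inhibitor such as thrombin. I would handle the cells identically in either case, so I can plan without knowing.

What I can use is the effect itself. Some mouse marrow cultures do yield more proplatelet-forming cells within 24 hours without serum. Other labs' experience is mixed, so I need to see it in ours.

I'll give lineage-depleted cells 72 hours in DMEM with serum, hirudin and 50 ng/mL thrombopoietin, then enrich on a gradient. Half will get serum-free medium and half our usual medium with hirudin, with seeding and thrombopoietin held equal. Before fixing the next day, I'll tally living megakaryocytes and those bearing proplatelets, since losing round cells could mimic an improvement. I'll do this with three independent harvests.

Tips will be thinner and more numerous without serum, so any micrographs I compare must come from one medium.

If number and proportion both climb and survival is acceptable, I'll prepare every coverslip serum-free. Failing that, I'll stay with our medium.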